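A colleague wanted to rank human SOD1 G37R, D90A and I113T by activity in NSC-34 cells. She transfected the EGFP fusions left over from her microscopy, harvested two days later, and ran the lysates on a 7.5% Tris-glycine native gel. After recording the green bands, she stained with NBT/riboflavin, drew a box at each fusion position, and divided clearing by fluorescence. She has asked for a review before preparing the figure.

The experiment should be repeated with tdTomato fusions before anything is ranked. NSC-34 cells make their own mouse SOD1, which lands so near SOD1-EGFP in this gel system that her boxes cannot reliably exclude it. A tidy green scan offers no reassurance, since the host enzyme is invisible there.

What she calculated is (fusion activity + overlapping mouse activity) / fusion fluorescence. That should flatter the least active or least expressed variants most. The real bias is unmeasured, but a host contribution matching the fusion's own would about double the value.

In the repeat, she should include wild type, untransfected cells and inactive G85R-tdTomato. The last two must leave the stain uncleared wherever the fusions run. This check matters because support for tdTomato is qualitative, and a failure calls for a different gel percentage or run time. At a loading where both signals are linear, she can then divide background-subtracted fusion clearing by matching fluorescence and normalize to wild type on that gel. Her EGFP plasmids remain good for microscopy and denaturing immunoblots.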